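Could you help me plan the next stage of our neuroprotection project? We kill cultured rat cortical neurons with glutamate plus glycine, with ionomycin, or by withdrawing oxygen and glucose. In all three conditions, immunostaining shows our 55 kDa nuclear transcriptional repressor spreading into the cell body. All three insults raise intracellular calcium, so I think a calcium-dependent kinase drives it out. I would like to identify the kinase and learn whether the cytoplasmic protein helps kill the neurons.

First find out which insults, if any, move your repressor selectively. Dying neurons may lose many nuclear proteins together, and that could explain the entire shift under one insult and none of it under another. A protective kinase inhibitor could suppress either kind of release, so a screen alone could mislead you.

1. Pick a comparator close to 55 kDa with the same resting distribution, preferably a paralog. If the family probably shares the calcium regulation, take an unrelated soluble nuclear protein. Histones and lamins are unsuitable because even leaky nuclei can retain them.

2. Stain repressor and comparator under all three insults. This step matters most, since selectivity under glutamate tells you nothing certain about ionomycin. Match the cultures, labeling method and sampling times, and include times before membranes rupture.

3. Subtract background, integrate the cytoplasmic signal C and nuclear signal N, and compute C/(C+N) for each protein. Weigh changes against variation among untreated cultures, then confirm by fractionating the endogenous proteins.

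4. Classify the insults individually. When the repressor moves alone, report selectivity relative to that comparator. When both move, report that release is not specific to the repressor. One comparator cannot establish the extent or cause of general release, so test an inert nuclear reporter before calling it leakage. Any condition lacking a comparator remains untested for specificity.

5. Dissect the selective conditions. Apply glutamate and glycine separately, or withdraw oxygen and glucose separately, before proposing a pathway. Then test candidate kinases with inhibitors and knockdown, keeping the comparator in the experiment.

6. Address function independently. Deplete the repressor, measure death under each insult, and ask whether a depletion-resistant mutant confined to the cytoplasm restores any lost sensitivity. Include the insults that release both proteins, because a protein that escapes nonspecifically can still act once it arrives.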